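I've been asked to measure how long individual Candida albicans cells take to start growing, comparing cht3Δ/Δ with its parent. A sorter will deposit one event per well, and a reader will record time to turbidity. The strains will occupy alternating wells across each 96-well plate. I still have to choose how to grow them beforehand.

Edge evaporation would be most people's concern, but alternating wells exposes both strains equally.

My real assumption is that one detected object contains one unit. When units arrive together, their combined output gets credited to an individual. Spontaneous signals at hyperexcitable fly synapses overstate one vesicle's effect, probably because several are released at once.

Grown in YPD broth at 30°C or 37°C, this chitinase mutant would arrive in chains. Its wells would start with several cells, biasing them towards early turbidity and an apparently short lag. Gating chains out might select unrepresentative cells.

I'll use nutrient-poor Winge agar, where the separation defect hasn't been evident. Both strains get 24 hours at 30°C, a restreak for 14 hours, and direct harvest into PBS. I'll confirm separation microscopically, check that their singlet fractions are similar, and sort from those suspensions.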